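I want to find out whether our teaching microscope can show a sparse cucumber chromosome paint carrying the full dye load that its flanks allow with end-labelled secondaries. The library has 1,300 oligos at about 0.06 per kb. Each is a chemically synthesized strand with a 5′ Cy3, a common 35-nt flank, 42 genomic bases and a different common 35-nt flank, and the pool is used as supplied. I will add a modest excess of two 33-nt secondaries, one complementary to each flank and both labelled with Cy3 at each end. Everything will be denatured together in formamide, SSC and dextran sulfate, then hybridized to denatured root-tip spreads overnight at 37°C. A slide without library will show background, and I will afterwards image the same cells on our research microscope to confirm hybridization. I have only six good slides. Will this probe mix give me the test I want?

Each of your oligos can carry five Cy3 molecules, one of its own and two on each secondary, giving at most 6,500 across roughly 22 megabases. That is a thinly spread signal, so a faint result would be believable. What matters is whether it could be faint because the probe failed to assemble, since your research microscope might detect the primaries alone and still confirm hybridization.

Is there anything to keep the secondaries off? A double-stranded PCR product would bring complementary strands that compete for the flanks, but your pool consists of synthetic single strands used as supplied, with no processing to remove those flanks. The two sites have different sequences, each has its own secondary, and 33 bases fit within 35. Duplexes of that length and ordinary composition should hold at 37°C in a standard formamide mix. Denaturing everything together does no harm, because they have all night to anneal, and a modest excess favours filling both sites.

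Dye spacing could cost you some light. The secondary on the 5′ flank places its 3′ dye within a couple of bases of the primary's own Cy3, and dyes that close can partly quench each other. The other three are separated from their neighbours by dozens of bases. You should therefore not assume five times the brightness of the primary alone. Still, that close pair is part of loading these flanks fully with end labels, which is the very construct you want to test.

Stray secondaries could produce misleading spots, but the slide without library will show that, and a real paint should occupy a consistent chromosome region. Using the teaching microscope first also gives it the signal before any bleaching by the research instrument. With only six slides, I see nothing here that justifies spending some on alternative mixes.

I cannot predict whether your teaching microscope will be sensitive enough, but I am fairly sure that this mix gives it the test you intend. Go ahead and hybridize with it.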